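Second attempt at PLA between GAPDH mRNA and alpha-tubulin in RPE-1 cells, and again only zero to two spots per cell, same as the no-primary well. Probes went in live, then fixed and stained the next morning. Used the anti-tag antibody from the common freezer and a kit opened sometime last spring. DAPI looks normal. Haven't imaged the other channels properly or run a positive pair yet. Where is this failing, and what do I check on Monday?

My best bet is that too little tagged probe is left on the mRNA by morning, either because delivery was poor or because it was lost or sequestered overnight. Next come dead ligase or ligation buffer in the old kit, then a bad anti-tag antibody, then fixation that preserves microtubules poorly or dampens the PLA. Normal DAPI can't separate these, but your existing slides can help.

On Monday, image the probe channel first. You want many small cytoplasmic granules in most cells. Little signal means failed delivery or probe loss, while a few bright perinuclear blobs suggest endosomes. If you have a tubulin channel, look for continuous filaments.

The same day, run a positive pair on spare fixed cells, such as mouse and rabbit antibodies against tubulin, with the old kit and a borrowed working one. If only the old kit is blank, replace it. If both are, check your washes and imaging settings. Alongside, do ordinary immunofluorescence for the tag and tubulin on probe-loaded cells. Probe granules without matching tag staining point to the antibody or a missing tag, so try a fresh aliquot first. Also confirm that your primaries are from different species and match the PLUS and MINUS probes.

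For the repeat, fix one coverslip about 15 to 30 minutes after delivery and another the next morning, which tests the overnight wait directly. If you deliver with streptolysin O, use a freshly reduced aliquot and titrate it. Since the probes are already hybridized, fix to suit the tubulin: methanol for 10 minutes, then acetone for 2 minutes, both at −20 °C, then three PBS washes. Avoid cold rinses beforehand because they depolymerize microtubules. PFA, even in BRB80, can lower RNA-filament PLA signal while staining still looks good. This is less certain for tubulin than for vimentin, so fix a parallel coverslip for 10 minutes in warm 4% PFA in BRB80, permeabilize it in 0.2% Triton for 5 minutes, and compare PLA counts and probe retention. Ligate for 30 minutes and amplify for 100 minutes at 37 °C in a humid chamber, keeping your no-primary well and adding an untagged-probe control for each fixative.

If everything passes but counts stay low, titrate both primaries and try a tagged poly(A) probe as a more abundant target. Should that work, add more probes along GAPDH, or fall back on smFISH with tubulin staining.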